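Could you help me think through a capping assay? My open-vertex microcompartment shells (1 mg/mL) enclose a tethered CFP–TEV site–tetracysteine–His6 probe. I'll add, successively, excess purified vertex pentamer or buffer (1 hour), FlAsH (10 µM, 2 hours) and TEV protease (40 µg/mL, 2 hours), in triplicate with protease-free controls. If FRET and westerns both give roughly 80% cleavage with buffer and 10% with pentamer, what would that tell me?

TEV protease, at about 27 kDa, can enter through open vertices but is far too large for the small pores in the shell proteins. FlAsH is small, and it is added to both arms. The westerns confirm that the FRET change reflects cleavage, while the protease-free controls account for spontaneous probe breakdown.

Could free pentamer simply be inhibiting TEV? Assuming roughly first-order cleavage, going from 80% to 10% requires about a fifteenfold drop in rate. Your protease is at roughly 1.5 µM, so the pentamer would have to be an effective inhibitor or an overwhelming competing substrate. It is a structural protein with no native TEV site, and TEV is highly sequence-specific and works routinely amid large excesses of other proteins. That explanation is implausible here.

Your result would mean that the pentamer caps the vertices and keeps the protease away from most of the enclosed probe. The remaining 10% most likely comes from a minority of incompletely capped or damaged shells, or a little exposed probe.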